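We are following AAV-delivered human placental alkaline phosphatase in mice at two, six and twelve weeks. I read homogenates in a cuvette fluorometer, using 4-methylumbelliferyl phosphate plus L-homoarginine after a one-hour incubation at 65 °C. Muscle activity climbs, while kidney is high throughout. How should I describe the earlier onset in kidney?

Fluorescence accumulates whenever any phosphatase cleaves your substrate, and mouse kidney's native activity can survive both the heating and the inhibitor. Your early plateau is therefore probably background, whichever fluorometer records it. At each time point, assay kidneys from several vehicle-injected mice and subtract their mean activity per milligram of protein from the treated mean, giving a confidence interval. Describe an onset only where reporter staining or mRNA backs up an excess. Without those controls, report renal expression as unresolved, since the plateau neither demonstrates it nor rules it out.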